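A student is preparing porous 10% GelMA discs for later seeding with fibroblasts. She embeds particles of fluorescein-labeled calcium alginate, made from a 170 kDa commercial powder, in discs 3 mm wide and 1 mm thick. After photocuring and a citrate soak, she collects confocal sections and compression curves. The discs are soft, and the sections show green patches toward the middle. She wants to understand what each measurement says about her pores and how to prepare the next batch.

These images arise from dye attached to alginate chains, so brightness tracks the polymer whether it is gelled or dissolved. Stiffness instead tracks the load-bearing structure. Once particles lose their calcium they carry little load, and a disc can be over tenfold softer than solid GelMA while still containing alginate. Only the images address removal.

Removal thus has two stages. Citrate first captures calcium, which takes minutes in a free gel. The chains then diffuse out, over a time of order L²/D, with L the half-thickness and D their diffusivity in GelMA. The network probably lowers D sharply for long chains, so 170 kDa material can outlast a two-day soak. With thickness and matrix fixed, the thing to change is chain length.

1. Reduce the alginate to around 16 kDa by stirring it in water at 20 mg/mL, covered, for three days at 80 °C.
2. Dialyze against water with a 3.5 kDa cutoff, as looser tubing may let the product escape, and freeze-dry.
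3. Redissolve to 20 mg/mL, gel in 13 mg/mL calcium chloride and blend for 30 seconds. Centrifuge gently for five minutes and keep the pellet.
4. Add 16 g of wet particles per gram of dry GelMA to 10% w/v GelMA with LAP.
5. Cast 1 mm deep, hold at 5 °C for 15 minutes, and expose to 365 nm light at 10 mW/cm² for ten minutes.
6. Soak the cell-free discs in 55 mM sodium citrate in PBS at 37 °C for 48 hours, then rinse.

Diffusion predicts that the center clears last, so image there before and after soaking, with undegraded alginate as a control. Persistent signal calls for longer leaching and a chain length measurement. This check matters because the evidence is qualitative, sets no molecular weight threshold and is inconsistent between labs. Repeat it for thicker or denser gels, and assess pore connectivity separately.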